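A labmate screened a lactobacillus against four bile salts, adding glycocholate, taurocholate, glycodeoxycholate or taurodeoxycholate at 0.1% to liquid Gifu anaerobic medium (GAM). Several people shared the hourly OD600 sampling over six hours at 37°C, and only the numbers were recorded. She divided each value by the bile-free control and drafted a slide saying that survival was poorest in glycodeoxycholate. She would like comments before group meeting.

The slide could be presenting a sampling failure as cell death. With 0.1% glycodeoxycholate, GAM cultures can progressively stiffen into a solid, making aliquots unrepresentative in ways that no blank corrects. Ask the samplers how those tubes pipetted, and withdraw any readings taken during thickening.

Repeat that condition at 0.05%, which should permit the full time course. The other salts can remain at 0.1%, including taurodeoxycholate despite its shared deoxycholate core. Support for this precaution is only anecdotal, so first incubate every condition with and without cells for six hours, tilting and pipetting hourly. Reduce and retest any dose that thickens.

Then plot 100 × treated OD600 / control OD600, with both values blank-corrected. Replace "survival" with "relative turbidity", and verify any killing by colony counts. Before naming the most toxic salt, compare all four at about 1 mM. For glycodeoxycholate at 0.1% or more, measure the minimum inhibitory concentration on MRS agar, covering about 0.1–0.75% for five days without oxygen.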